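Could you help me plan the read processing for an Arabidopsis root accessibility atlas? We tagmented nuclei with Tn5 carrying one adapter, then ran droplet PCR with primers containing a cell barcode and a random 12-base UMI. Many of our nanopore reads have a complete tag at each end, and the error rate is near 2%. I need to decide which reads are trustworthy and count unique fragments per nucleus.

A quick analysis would flag identical UMIs at both ends as artifacts and could discard about half your usable data. Expect most dual-barcode reads to match. A strand's two adapters are complementary, so it probably folds back and copies its own barcode and UMI onto its untagged end.

1. Extract both tags, reverse-complement one, and reconcile the cell barcodes. Set aside irreconcilable pairs as possible chimeras.
2. Plot the edit distance between paired UMIs, then repeat after shuffling UMIs within each nucleus.
3. Choose a cutoff between the zero peak and the broad peak near 7–8 that few shuffled pairs pass. Demanding identity would recognize only 0.98^24, or 62%, of true copies.
4. Keep matched, unmatched and single-barcode reads. Let UMIs correct each other only in matched reads.
5. Deduplicate by cell barcode and insertion coordinates, since repeated priming may give one fragment several UMIs.

Confirm that matched reads have diverse UMIs and align once. The rough expectation of 80% matching comes from mammalian cells on one platform, so measure the fraction in your roots.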